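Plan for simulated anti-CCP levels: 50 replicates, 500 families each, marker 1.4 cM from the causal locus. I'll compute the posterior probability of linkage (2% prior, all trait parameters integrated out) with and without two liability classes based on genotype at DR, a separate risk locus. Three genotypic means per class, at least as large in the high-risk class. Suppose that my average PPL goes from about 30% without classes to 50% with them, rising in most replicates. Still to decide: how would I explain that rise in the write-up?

I start with what the PPL responds to, which is how well marker inheritance tracks the trait-locus inheritance inferred from anti-CCP levels. If DR also shifts those levels, ignoring it blurs that inference, because a high value could reflect either locus. Liability classes let each person's value be judged against the appropriate DR background. With a 2% prior, PPLs of 30% and 50% correspond to Bayes ratios of about 21 and 49. That suggests roughly a doubling of evidence, although converting averages is only a guide.

Could three extra means produce the rise by themselves? That would worry me if I were maximizing over them, but I am integrating, so poor parameter values count along with good ones. Without linkage, the likelihood ratio averages about one under either model, and the PPL would usually sit at or below 2%. Extra parameters could change its scatter, but would not plausibly add 20 points on average, with gains in most replicates. Here I also know that the marker really is linked.

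Next I ask whether the rise requires the two loci to interact. It doesn't, since my ordered means allow both a simple upward shift in the high-risk class and a larger genotypic effect within it. Either could sharpen the linkage signal. This leaves the gain intact, but any claim of epistasis would have to come from the generating model or a separate comparison with an additive model.

I would write that conditioning on DR genotype raised the mean PPL from about 30% to 50%, with improvement in most replicates, because modelling DR-related differences in anti-CCP made phenotypes more informative about genotype at the linked locus. I would add that the extra parameters were integrated out, so the rise is best read as a real gain in linkage information.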